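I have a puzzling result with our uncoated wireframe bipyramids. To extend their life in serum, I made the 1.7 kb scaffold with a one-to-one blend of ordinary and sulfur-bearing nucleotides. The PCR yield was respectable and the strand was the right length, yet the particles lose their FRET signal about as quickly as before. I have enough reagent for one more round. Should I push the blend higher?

Results like yours arise because the polymerase tolerates more α-thio-dNTP than folding does. At 50%, full-length scaffold assembles badly, leaving particles that nucleases readily destroy. Even 35% impairs assembly, and additional staples are unlikely to repair it.

Go down to 15–20%. For 20%, supply each nucleotide as 160 µM normal plus 40 µM α-thio. That should roughly double the fraction intact after ten hours relative to unmodified particles. The best level is only approximately known, so verify folding by microscopy and serum survival against an unmodified control.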